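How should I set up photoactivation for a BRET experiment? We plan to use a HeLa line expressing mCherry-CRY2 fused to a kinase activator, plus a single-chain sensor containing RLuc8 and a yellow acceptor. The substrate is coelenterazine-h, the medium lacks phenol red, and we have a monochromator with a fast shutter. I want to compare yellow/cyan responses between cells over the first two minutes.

The usual concern is variable donor-to-acceptor expression, but your single-chain sensor fixes that proportion. Think instead about the fact that you cannot treat the target without also treating the probe. If the treatment alters how well the probe emits, you will record a change whether or not the target responds. Materials chemists meet this when a PEG-PEI coating dims fluorescein in porous silica, possibly by trapping protons, and leads them to underestimate how many particles they have.

Your treatment is the activation light, and the exposed probe is the working luciferase. Tuning to CRY2's absorption maximum could make even unresponsive cells appear to respond. Specifically, seconds of light near 440 nm can reversibly suppress RLuc8/coelenterazine-h emission, pushing yellow/cyan upward for as long as your two-minute window. The substrate absorbs in that region, which may explain it. Taking a ratio won't rescue you, because the channels change unequally.

Set the monochromator to 490 nm with a narrow band and give one 100 ms pulse. Around 55 µW/cm² can drive both recruitment and kinase activation, but calibrate to the lowest dose that reliably sends mCherry to the membrane. Choose fields using the red channel. Also pulse cells expressing the sensor without CRY2, with substrate added, since an unlit control cannot expose this problem. You should see no shift in their ratio.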